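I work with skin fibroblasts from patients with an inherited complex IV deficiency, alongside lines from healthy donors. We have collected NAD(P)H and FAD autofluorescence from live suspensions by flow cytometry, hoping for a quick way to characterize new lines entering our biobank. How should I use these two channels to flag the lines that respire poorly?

Calculate FAD/(NAD(P)H+FAD) from medians, but do not simply flag low values. Chronic defects can raise this ratio, as in activated mouse B cells whose impaired mitochondrial DNA replication leaves NAD(P)H near resting levels.

Compare quiescent and growing cultures of each line after 45–60 minutes with and without glucose. Read them before and after roughly 10 µM oligomycin, waiting for a plateau. Flag lines whose NAD(P)H barely rises compared with healthy cells.

Evidence across laboratories is mixed, and your fibroblasts could shift either way, so validate the flags by respirometry.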